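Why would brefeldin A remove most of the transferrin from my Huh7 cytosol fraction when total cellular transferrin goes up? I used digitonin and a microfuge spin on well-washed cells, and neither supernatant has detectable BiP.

Most likely, your "cytosolic" transferrin comes from ER-to-Golgi or post-Golgi carriers. Small vesicles stay in the supernatant after a microfuge spin, and digitonin can open cholesterol-rich secretory compartments while sparing the ER. BiP largely stays in the ER, so its absence excludes neither. Brefeldin A traps transferrin in the ER, which pellets, so the supernatant signal falls while blocked secretion raises the total.

Spin the untreated supernatant at 100,000 g for 45 minutes, blotting both fractions for transferrin and the vesicle marker ERGIC-53. Test another aliquot with proteinase K, with and without Triton. Pelleting and protection without Triton indicate vesicles, so adopt that spin routinely. If it stays soluble, titrate digitonin down or try detergent-free homogenization. For now, treat your signal as an upper bound on the free transferrin extracted.

Also compare Endo H and PNGase F digests. Endo H-resistant glycans show that the protein has passed through the Golgi, which argues strongly against retrotranslocation from the ER.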